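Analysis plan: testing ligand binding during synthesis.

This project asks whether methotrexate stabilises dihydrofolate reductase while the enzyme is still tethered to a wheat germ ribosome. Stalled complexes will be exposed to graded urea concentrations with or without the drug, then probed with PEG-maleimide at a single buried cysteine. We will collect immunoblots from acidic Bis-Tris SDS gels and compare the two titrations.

Band height will not be an endpoint. Mid-range urea pretreatment can make tRNA-linked chains run low despite SDS, which could masquerade as unfolding or breakdown. Because support comes from a single protein system, both arms will include an unlabelled series, with portions given RNase A after incubation. Uniform migration following digestion will identify any drop as tRNA-dependent; otherwise, we will examine digestion efficiency, proteolysis and gel distortion. We will outline bands separately in every lane, since fixed outlines could clip them, and judge protection from the PEGylated share of total signal.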